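**Growing caspase-8-deficient macrophages**

Mouse marrow with two floxed caspase-8 alleles and a myeloid Cre can yield caspase-8-deficient macrophages in 100 ng/mL M-CSF without necroptosis rescue. Blocking RIPK1 or RIPK3 by default may therefore be unnecessary, and can hide part of the phenotype you want to measure. Results differ between labs, however, and the evidence on yield is thin, so check your own cultures.

Pairing a floxed allele with a null usually improves deletion, but such marrow grown in L929-conditioned medium has failed to give deficient macrophages. Possibly, needing only one excision kills progenitors early and selects cells that escape deletion. The medium or floxed construct could instead be responsible, and successful cultures may depend on partial or late deletion. Whenever losing a gene harms survival, escapers can take over, so verify deletion in the final cells.

The following recipe is workable, though neither flox/flox nor high-dose M-CSF is a proven improvement. It has worked with female C57BL/6 Casp8 flox/flox LysM-Cre mice. Another floxed line or Cre driver might behave differently.

1. Grow flox/flox marrow, with and without Cre, in DMEM containing 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate, antibiotics and 100 ng/mL M-CSF.
2. On day 6, replate at 1.75 million cells per well in six-well plates.
3. On day 7, confirm deletion by PCR and immunoblot, then stimulate. Measure LDH release too, since deficient cultures can show more death even at rest.
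4. Keep one arm with RIPK signaling intact, and use 30 µM necrostatin-1 or Ripk3 deletion only in parallel arms. Each suppresses ATP-independent IL-1β secretion and some TNF and IL-6 responses to TLR ligands.

Before committing to experiments, run a week-long pilot. Grow marrow from about three Cre-positive and three Cre-negative mice in both your usual medium and this one. On day 7, compare viable yield, caspase-8 protein, residual floxed allele and LDH, then repeat LDH after your planned stimulus.

Flox/null remains sensible for genes whose loss doesn't impair survival or growth, and L929 medium is fine for validated wild-type assays. Germline caspase-8 deletion is embryonic lethal and still calls for a Ripk3- or Mlkl-deficient background. Don't rebreed a colony on the timing explanation alone.

If caspase-8 persists in the pilot, suspect escapers or weak Cre activity, and don't treat the cells as knockouts. If yield is poor or death is high, try a Ripk3- or Mlkl-deficient background with matched controls, accepting that Ripk3 loss alters cytokine responses and may not reduce resting death. If yield and deletion are good and death is modest, proceed without rescue in whichever medium works, and verify each batch.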